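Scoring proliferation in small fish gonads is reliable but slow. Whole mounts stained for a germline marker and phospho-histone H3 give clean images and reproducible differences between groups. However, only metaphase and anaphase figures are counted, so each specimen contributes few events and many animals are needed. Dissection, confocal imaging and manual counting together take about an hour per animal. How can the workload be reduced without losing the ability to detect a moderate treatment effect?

Count all phospho-histone H3 positive germ cells, including prophase with nucleus-wide signal, which should give several times more events from the same images. Rescore some existing stacks first to confirm that the group difference holds, excluding meiotic cells, which can also stain.

- If events remain scarce, try tyramide amplification (a relative index, since G2 cells may stain) or a two to four hour EdU pulse. S phase is much longer than mitosis, though EdU can miss a mitotic block. In larval zebrafish, immersion can also miss dividing germ cells while labeling soma. This varies, so check control germ cells before switching.
- Mount many gonads per slide and image unattended at 20x with 2 to 3 µm steps.
- Segment with Cellpose or Imaris, checked against about ten manual counts.

Use the rescored data to recalculate sample size. Beyond roughly 50 to 100 positive cells per fish, variation between animals usually dominates, so subsample larger gonads systematically and spend the time on fish.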